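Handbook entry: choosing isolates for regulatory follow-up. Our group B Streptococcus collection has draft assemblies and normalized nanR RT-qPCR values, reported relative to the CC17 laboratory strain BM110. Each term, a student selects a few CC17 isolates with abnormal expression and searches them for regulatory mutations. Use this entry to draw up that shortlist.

Judge each isolate against others with the same restriction-modification status. About nine in ten CC17 isolates carry SagCOH1II, which destroys incoming DNA and raises nanR transcription by methylating a site just upstream. BM110 lacks it, so it transforms easily and expresses nanR like a mutant with the system deleted. Selecting everything above BM110 would fill your shortlist with ordinary isolates.

1. Compare the reference's restriction-modification genes with those of the lineage, counting only intact coding sequences. This matters most, because a clonal core genome does not guarantee shared mobile elements.
2. Screen every isolate by PCR or from its assembly, then digest genomic DNA with an enzyme blocked by this methylation. Gene presence does not prove activity. Carrier DNA should resist cutting, while noncarrier DNA should be cut.
3. Locate the recognition motif upstream of nanR, because the effect depends on that site. Methylation-aware sequencing can confirm its modification.
4. Calculate the expected carriers as n × p, where p is prevalence. Among 30 independent isolates, about 27 should be carriers and exceed BM110 without any regulatory mutation.
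5. Run a cDNA dilution series on one carrier and one noncarrier, since direction alone cannot set dilutions. At full efficiency, an F-fold increase lowers Cq by log2(F) cycles. Repeat any measurements outside the linear range.
6. Include both controls in every run and group normalized values by carriage, with isolates as replicates. Shortlist those that depart reproducibly from their group. A noncarrier well above BM110 qualifies because it needs another explanation.

The causal evidence comes from one genetic background, with little information on natural CC17 noncarriers, so check that yours cluster with BM110. Do not extend the prediction to other genes, since nearly all are unaffected in rich broth.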